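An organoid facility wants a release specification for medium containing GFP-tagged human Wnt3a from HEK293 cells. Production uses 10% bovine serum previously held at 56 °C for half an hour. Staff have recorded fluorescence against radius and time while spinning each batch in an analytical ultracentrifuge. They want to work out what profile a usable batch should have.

Begin with the source of the signal. Each tagged molecule contributes roughly equal fluorescence, and its particle moves at a rate set by its sedimentation coefficient, s. After fitting a c(s) distribution, the share of Wnt in a region is therefore approximately f = region area/total area, with background removed. Height understates any broadly distributed population.

Next consider what sets those shares. Wnt3a carries a lipid that it can shield by binding serum afamin or by assembling with other Wnt molecules. Even with intact afamin, expect about half the signal in large assemblies. Heating serum at 56 °C impairs formation of the afamin complex while the assemblies persist. This facility should therefore expect mostly assemblies, and a specification demanding a dominant carrier peak could reject usable batches.

The procedure follows from this reasoning.

1. To isolate heating, split one serum lot before culture into unheated, heated, and heated with purified afamin. Condition medium with each, and include nonexpressing cells.
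2. To preserve the particles, run low-fluorescence medium without detergent or concentration at 42,000 rpm and 20 °C.
3. Sedimentation scales with buoyancy and inversely with viscosity, so s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η and ρ are measured viscosity and density, v̄ is partial specific volume, and w means water at 20 °C.
4. Exclude albumin-associated background at 4.2 S. Calculate f for the afamin complex near 7.0 S and for the probable 9.6 S trimer plus everything faster. Expect negligible monomer. Larger peaks shift on dilution, so assign them no masses.
5. Confirm that afamin depletion lowers the 7 S share and supplementation restores it after heating.
6. Size does not establish potency, so measure reporter activity per background-subtracted fluorescence. Test dissociation by co-culture with cells secreting the Frizzled8 cysteine-rich domain, expecting signal near 6.0 S.

The assemblies appear active and dissociable, but the evidence mainly concerns mouse Wnt3a from L cells. Complete these checks on the human protein before setting limits.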